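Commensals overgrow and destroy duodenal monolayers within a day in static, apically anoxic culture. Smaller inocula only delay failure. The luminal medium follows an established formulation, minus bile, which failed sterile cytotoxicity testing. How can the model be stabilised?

Try restoring bile despite the sterile result. Bile brakes bacterial growth and commensals can reduce its toxicity, so monolayers damaged by either alone may survive both together. Start with 4 mM bile salts (equal parts taurocholate and glycochenodeoxycholate) and 1 mM lecithin, since mixed micelles are much less cytotoxic.

Excess nutrients are the next suspect, as luminal recipes often assume flow. Cut free sugars and peptides five- to tenfold, feed the cells basolaterally, and buffer near pH 6.5.

Protection may vary with donor and community, so compare bile, leaner medium, both and neither, with and without bacteria, under apical anoxia. Measure CFU, pH and TEER at 6 and 24 hours, then viability. Look for a lower bacterial plateau and healthy co-cultures, without requiring bile-only wells to pass. If sterile, bile-free wells also decline, improve basolateral oxygenation.

If overgrowth persists, as it may with bile-tolerant enterobacteria, mimic duodenal washout by replacing the apical medium with pre-reduced medium every four to six hours. Cultures lasting several days will probably need perfusion.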